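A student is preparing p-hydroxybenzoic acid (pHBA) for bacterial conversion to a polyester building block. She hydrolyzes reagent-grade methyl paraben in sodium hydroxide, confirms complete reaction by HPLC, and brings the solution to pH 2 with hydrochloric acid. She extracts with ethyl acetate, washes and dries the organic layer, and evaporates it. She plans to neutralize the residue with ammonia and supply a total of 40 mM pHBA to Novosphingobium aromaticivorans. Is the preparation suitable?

Begin with charge balance. Near neutrality, P moles of pHBA require P moles of ammonium. If the residue also holds A equivalents of other acids, it requires P + A. The ammonium supplied per substrate is therefore R = 1 + A/P.

Let C be the total substrate concentration fed, and let b be the net ammonium added per substrate during pH control. Final ammonium is then (R + b) × C, which for this organism should remain under about 100 mM.

When alkaline biomass liquor is extracted at pH 2, A can be around three times P. That is the circumstance that calls for extraction near pH 5.5 followed by back-extraction into water.

Here the starting material is a pure ester, which yields only pHBA and methanol. Methanol evaporates, while salt and mineral acid leave with the aqueous layers. Thus A is essentially zero and R is 1. Taking a provisional b of 0.6, to be checked against her base consumption, gives 1.6 × 40 = 64 mM.

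She should proceed as planned, dosing in portions that keep culture pHBA below 20 mM.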